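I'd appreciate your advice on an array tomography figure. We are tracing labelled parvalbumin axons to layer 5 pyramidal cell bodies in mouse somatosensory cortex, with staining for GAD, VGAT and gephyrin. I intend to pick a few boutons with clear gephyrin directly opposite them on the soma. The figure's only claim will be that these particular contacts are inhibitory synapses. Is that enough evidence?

Yes. Gephyrin causes trouble when you use it to count all inhibitory synapses on these somata, because roughly a fifth to a third show none. Labs report differing results, so such a count would call for checking your tissue against an independent synapse definition.

Your claim concerns only contacts where gephyrin is clearly present, and its absence elsewhere takes nothing away from them. Confirm in the serial sections that each punctum lies in the soma, opposite the traced GAD/VGAT bouton. Then show those contacts and call them inhibitory synapses, as you planned.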